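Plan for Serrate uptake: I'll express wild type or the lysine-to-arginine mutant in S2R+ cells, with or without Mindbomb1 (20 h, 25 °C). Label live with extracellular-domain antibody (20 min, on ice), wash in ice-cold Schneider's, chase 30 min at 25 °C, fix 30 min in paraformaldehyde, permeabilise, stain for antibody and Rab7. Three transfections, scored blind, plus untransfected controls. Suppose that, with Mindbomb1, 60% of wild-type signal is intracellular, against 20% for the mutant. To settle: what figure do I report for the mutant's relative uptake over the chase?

Because you label intact cells, Serrate still in the secretory pathway stays invisible, provided you use only secondary antibody to detect it after permeabilisation. Scoring the intracellular fraction also largely cancels any difference in starting surface levels.

Chilling can depolymerise microtubules and delay trafficking, but recovery should take only minutes of your 30-minute chase and affects both constructs. Bivalent antibody could cluster Serrate and promote some uptake, although it would have to drive much of the signal to distort a threefold difference, and your cells without Mindbomb1 would reveal that. Finally, uptake on ice or during fixation could count towards the chase. It should be slight: even five percentage points in both samples would only move the ratio from 33% to 27%. A coverslip fixed without a chase would confirm that baseline.

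Report the mutant's uptake as about one third of wild type (20/60, a 67% reduction) at 30 minutes with Mindbomb1, and give both raw percentages. This measures accumulated internal label, so don't call it a rate. If you also want the Mindbomb1-stimulated component, subtract each construct's value without Mindbomb1 before taking the ratio.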